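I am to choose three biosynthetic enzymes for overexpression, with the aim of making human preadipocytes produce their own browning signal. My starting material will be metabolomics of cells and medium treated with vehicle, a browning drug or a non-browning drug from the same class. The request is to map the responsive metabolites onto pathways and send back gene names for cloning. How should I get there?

The usual route is to map metabolites that rise in treated cells and clone the enzymes that make them, but that can exclude the active molecule before mapping starts. In human preadipocytes, a metabolite can fall inside, rise in the medium and still induce browning when supplied. Nor can I read a lower pool as slower synthesis, since uptake, consumption and export also set its level.

So I need an active metabolite before I name genes. I will control the false discovery rate and strip out medium ingredients and medium-driven changes. Then I will take both increases and decreases caused by the browning drug but not its classmate (Tukey test, p < 0.05). I will trace each through the raw medium files, where real peaks can sit below the processing threshold.

Next I will titrate these candidates against vehicle and a positive control, measuring browning and viability. Activity will not prove that the drug uses that pathway. I will pick the three enzymes from routes making the metabolites that brown viable cells, even if their cellular levels fell.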